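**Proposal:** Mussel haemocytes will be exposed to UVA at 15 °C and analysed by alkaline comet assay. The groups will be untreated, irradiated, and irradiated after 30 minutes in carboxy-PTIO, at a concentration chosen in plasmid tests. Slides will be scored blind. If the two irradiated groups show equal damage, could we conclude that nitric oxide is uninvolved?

**Review:** The inference assumes that the probe can only subtract from the signal. A compound that is benign towards purified DNA may damage DNA inside a cell, and the assay totals breaks from every source. Here, breaks prevented during irradiation could be replaced by breaks from the pretreatment, making a real contributor look irrelevant.

Carboxy-PTIO alone can produce roughly 60% comet damage in lymphocytes, although it protects plasmid from cold plasma. Findings elsewhere are mixed, with some cells apparently unharmed, so for haemocytes this is a suspicion to test. As designed, equal scores would leave nitric oxide's role undetermined.

Please add unirradiated haemocytes with scavenger, and with solvent alone, matching concentration, embedding and the 30 minutes at 15 °C. Include a positive control. Interpret a failure to protect only if both additions leave damage at the untreated baseline.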